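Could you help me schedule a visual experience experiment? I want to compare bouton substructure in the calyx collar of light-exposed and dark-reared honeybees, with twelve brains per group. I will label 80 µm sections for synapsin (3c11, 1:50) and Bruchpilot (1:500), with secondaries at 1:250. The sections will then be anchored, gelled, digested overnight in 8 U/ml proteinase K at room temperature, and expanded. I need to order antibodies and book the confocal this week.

Order enough for two rounds of staining, and book the confocal four days later than you expected. Your expanded sections will probably be dimmer than conventional ones, which makes fine bouton detail harder to see. A single staining seems natural when a protease follows, but applying both primary and secondary again after digestion appears to improve the signal. That rests on anecdote, and which antibodies respond is an open question, so begin with a spare brain.

1. Stain its sections for two days in primaries and two days in secondaries at 4 °C, leaving the primaries out for one control section. This round stays in the protocol, as it is unclear whether later staining could replace it.
2. Anchor, gel and digest as you describe, then wash the gels.
3. Leave gel A as it is. Give gel B another two days in secondaries at 1:250. Give gel C two days in 3c11 at 1:50 and Bruchpilot at 1:500, followed by washing and two days in secondaries. Give the control secondaries again, so that it reveals their nonspecific binding. Keep everything at 4 °C.
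4. Wash and expand. Restaining already expanded gels seems, from casual observation, to give similar brightness, so there is no reason to postpone it.
5. Divide an expanded distance by the same distance before expansion for every gel. The factor can be anywhere from a little above two to roughly four and a half, and a gel that swells less can look brighter for that reason alone.
6. Image the collar at matched depth and settings, and correct each gel for its own expansion. Judge the two channels separately. A real gain means brighter bouton labelling while the control remains dark.

Then treat both rearing groups identically. Repeat both antibodies if C has the best specific signal, repeat just the secondaries if B equals it, and stain once if neither improves on A.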